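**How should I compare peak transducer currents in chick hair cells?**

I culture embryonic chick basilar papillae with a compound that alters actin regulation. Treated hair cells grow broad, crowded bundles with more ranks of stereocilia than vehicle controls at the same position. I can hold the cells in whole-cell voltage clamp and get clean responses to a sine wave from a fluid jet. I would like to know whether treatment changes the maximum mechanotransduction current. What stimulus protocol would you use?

**Best answer**

Deliver two identical, moderate sine bursts with a steady push toward the tallest row between them, and compare the responses. Crowded bundles can move poorly in a jet, probably leaving some rows understimulated even when the current has levelled off. Turning up the sine wave can tear the rows apart before they all contribute. Either way, your treated cells would read low.

1. Program five cycles at 50 Hz, a 100 ms step, and five more cycles. Rest several seconds between sweeps.
2. On pilot cells, learn what drive separates rows, and try the second burst both during the offset and immediately after it. Choose one timing for both groups.
3. In each experimental cell, watch the bundle and raise the sine wave until the current levels off. Stay below the damaging drive even if it never does.
4. Leave that amplitude alone. Add a step of about a quarter of the peak drive, and enlarge it cautiously until the second response stops growing, with the bundle still in one piece.
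5. Average the peak-to-peak current within each burst to get I1 and I2. Report both, along with R = I2/I1, and use the largest reproducible current as your maximum.

An R above one suggests that the sine wave missed current. An R near one with flattened peaks supports saturation, while a lower value points to adaptation, rundown or damage.

Include sweeps without the step to rule out an effect of repetition. If you hold the offset, verify that the negative half-cycle still shuts the channels. End by repeating a small stimulus, drop sweeps that follow splitting or lasting current loss, and label unsaturated values as lower bounds.

These settings are unvalidated starting points, and the evidence comes only from one mouse mutant. Comparing R between your treated and vehicle cells will show whether it helps in chick. A gain would not prove that you had reached every channel.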